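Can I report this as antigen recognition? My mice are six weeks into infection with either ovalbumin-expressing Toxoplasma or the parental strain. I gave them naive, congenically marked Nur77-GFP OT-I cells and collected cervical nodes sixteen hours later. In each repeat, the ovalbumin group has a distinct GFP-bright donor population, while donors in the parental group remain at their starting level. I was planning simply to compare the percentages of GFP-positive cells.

Yes, that comparison is appropriate. The reporter becomes a concern when cells are expanded in culture and then spend about a week in a chronically infected host. GFP can then look alike with and without antigen, possibly through carryover, decay or antigen-independent induction. In that design, you would decide by comparing division-dye dilution against the parental infection.

Your cells went in naive and came out after sixteen hours. They had no culture stimulation to carry over and little time to lose a new signal. Your parental group also shows that infection alone is not switching the reporter on. A dye would add little, since naive cells have generally not divided by then.

Gate live CD8 donors by their congenic marker, set the GFP threshold on donors from parental-infected mice, and apply it to both groups. Calculate 100 × GFP-positive donors / all donors for each mouse, then compare groups with experiment as a block. You can report a consistent increase as antigen-dependent TCR signalling.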